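Dear Ines,

Picture hundreds of litres of seawater passing through a cartridge meant to stop large plankton. The tiny cells wanted downstream should sail through, yet many never arrive, probably because the fibres catch them. The rating says nothing about that loss, so recovery has to be measured using the cells of interest themselves.

Any step that separates wanted from unwanted material can take some of the target along. Now to your project.

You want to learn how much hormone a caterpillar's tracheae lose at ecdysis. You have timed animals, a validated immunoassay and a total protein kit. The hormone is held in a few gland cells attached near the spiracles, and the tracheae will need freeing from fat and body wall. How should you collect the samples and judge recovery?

Cleaning the tracheae is your prefilter. It could strip off the gland cells while sparing nearly all the protein, so a protein reading would reassure you no better than the cartridge's rating. If the cells detach more readily at ecdysis, which I only suspect, you would overestimate release.

Shore crabs show how large this error can be. Their ecdysis-triggering hormone is concentrated in parts of the pericardial organs that are easily lost around the molt. Poor recovery can imitate about 95% depletion, unnoticed by an evenly distributed reference peptide. A control has to sit where the target sits.

Cut generously around the spiracles, count the gland cells before extraction, and keep only complete samples, recording exclusions at each stage. Deliberately strip some pre-ecdysis samples to measure the artifact. Finally, look for release directly in closely timed hemolymph samples.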